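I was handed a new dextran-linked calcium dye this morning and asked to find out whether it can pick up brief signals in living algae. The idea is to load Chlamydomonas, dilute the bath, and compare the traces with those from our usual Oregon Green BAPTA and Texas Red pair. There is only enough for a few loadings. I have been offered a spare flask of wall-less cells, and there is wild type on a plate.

I need cells that actually spike, so I'll grow the walled wild type. Wall-less cells sound easier to shock, and with salt they can be, but under dilution they may stay flat and make a good dye look useless. That evidence is thin, so I can check both strains using our usual pair.

I'll switch quickly to deionized water with 50 µM CaCl₂, since gentle dilution probably won't work. For Oregon Green's small signals, I'll count ratios over 3% above baseline for at least two consecutive frames. The new dye needs its own cutoff, checked against unstimulated traces.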